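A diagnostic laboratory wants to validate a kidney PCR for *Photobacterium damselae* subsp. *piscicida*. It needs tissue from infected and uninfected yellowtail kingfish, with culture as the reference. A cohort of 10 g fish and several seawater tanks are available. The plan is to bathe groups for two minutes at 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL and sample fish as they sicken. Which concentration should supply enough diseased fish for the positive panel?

Start with how a positive specimen comes about. Bacteria in the water must reach the fish, cross its surface and multiply inside. Concentration governs the first event, so it is a useful control on disease only if the second happens readily.

In small, intact kingfish, two-minute baths kill some fish, but survival stays relatively high and follows no consistent trend from 10⁴ to 10⁷ CFU/mL. Injection kills readily. After a small tail cut, the same baths give dose-dependent mortality that is high at the top concentrations.

Why should so small a wound matter? Entry is the limiting step: the bacterium crosses skin and mucus poorly, and a cut or a needle takes it past that barrier. That explanation is sound, though the decision needs only the fact that cutting makes mortality respond to dose. The procedure follows from there.

1. Obtain ethical approval for wounding and challenge.
2. The benefit is known for one isolate in 10 g kingfish. If your isolate differs, compare small cut and uncut groups in separate tanks, with identical anesthesia and your highest planned dose. If uncut fish yield enough culture-confirmed disease, keep the ordinary bath. If only cut fish do, continue below.
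3. Anesthetize unvaccinated fish from your cohort, make one 1–2 mm scalpel cut on each tail, and immerse groups for two minutes across the concentration series.
4. Choose the concentration that supplies the number of cases your panel requires.
5. Prepare negatives with the same anesthesia and cut, followed by a sterile bath, and house them separately.
6. Take kidney from each sampled fish for both culture and PCR, since exposure alone does not establish infection.

Produce the panel at the dose selected in cut fish, and assign each specimen its reference status by culture.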